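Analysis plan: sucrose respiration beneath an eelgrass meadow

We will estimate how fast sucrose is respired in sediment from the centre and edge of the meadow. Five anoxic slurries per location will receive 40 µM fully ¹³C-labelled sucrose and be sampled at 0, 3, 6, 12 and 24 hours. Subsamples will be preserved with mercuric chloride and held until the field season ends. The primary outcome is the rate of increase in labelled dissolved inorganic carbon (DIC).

Poisoning may not halt respiration, so stored vials could gain label and distort the slopes. At every sampling, zero included, we will immediately freeze an unpoisoned companion aliquot at −20 °C and later quantify its labelled sucrose.

Each vial's excess ¹³C, defined as [DIC] × (observed − natural ¹³C atom fraction), will be compared with twelve times the labelled sucrose lost since time zero. Vials above this bound by more than the combined analytical error will be listed and omitted from the regression. Passing will not rule out minor storage respiration, because consumed sucrose also feeds biomass and fermentation.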